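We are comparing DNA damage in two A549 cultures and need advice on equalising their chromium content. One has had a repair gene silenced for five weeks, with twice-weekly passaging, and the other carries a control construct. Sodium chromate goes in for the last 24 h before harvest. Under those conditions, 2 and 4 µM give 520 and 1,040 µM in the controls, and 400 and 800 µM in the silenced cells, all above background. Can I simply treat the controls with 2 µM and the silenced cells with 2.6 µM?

Over a 24 h exposure at a few micromolar, intracellular chromium is roughly proportional to the chromate dose, and your readings follow that pattern in both cultures.

One-day readings become a poor guide when they are used to predict cells grown in chromate across many passages. Those cells can settle well below their initial burden, so their level has to be measured before anything is matched to it. In your design, the five weeks involve only gene silencing, and chromate is present for the last day alone. You have measured exactly the exposure you will use, so go ahead with simple scaling.

1. Take the control burden at 2 µM, which is 520 µM, as the target.

2. Find the dose for the silenced cells by multiplying their test dose by the target and dividing by their test burden. That is 2 × 520/400, or 2.6 µM. It falls inside the range you have already covered.

3. Plate both cultures so that they reach the density used for your existing readings. Keep the medium volume the same, dose from one stock and stop both treatments at 24 h.

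4. Include untreated wells of each culture. These supply the chromium background and show how much DNA damage silencing causes by itself.

5. Set aside parallel treated wells for metal analysis. Wash, count, size and digest the cells, then calculate chromium amount / (cell number × mean cell volume) and remove the background. Use each culture's own cell volume, because silencing could alter cell size.

6. Confirm that the two burdens agree within replicate variation, and compare the damage above each culture's untreated baseline. Repeat the chromium check with each independent experiment.

You need no extended chromate pilot and no correction for the weeks in culture. Use 2 µM for the controls and 2.6 µM for the silenced cells.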